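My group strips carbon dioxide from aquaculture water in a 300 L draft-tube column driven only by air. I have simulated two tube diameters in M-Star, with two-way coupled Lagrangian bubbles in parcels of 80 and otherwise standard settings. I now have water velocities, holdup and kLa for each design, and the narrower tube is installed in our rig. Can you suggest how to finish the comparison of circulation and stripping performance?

Those velocities arise from the solver adding up the forces that bubble parcels return to the water. Each contributes one bubble's force multiplied by N^n, where N is 80 and n is the third-law coupling exponent. M-Star's standard value has been 0.5, giving you about nine bubbles' worth. Water speeds can therefore be around half those from individual tracking, while longer bubble residence keeps kLa deceptively steady.

Check the exponent, change it to 1, and recompute both designs with the smallest parcels you have time for. Reducing parcel size alone leaves much of the error.

For the narrow tube, also run N = 1. Look at averaged velocity, holdup and kLa one at a time, then compare with loop time and level rise measured in the rig. Rank the tubes once those agree.

Make sure, too, that the surface remains stable and local gas fractions stay below one. A farm-scale version may require a lower exponent. In that case, fit U = U₁N^β across several parcel sizes to get a rough individual-bubble velocity, U₁.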